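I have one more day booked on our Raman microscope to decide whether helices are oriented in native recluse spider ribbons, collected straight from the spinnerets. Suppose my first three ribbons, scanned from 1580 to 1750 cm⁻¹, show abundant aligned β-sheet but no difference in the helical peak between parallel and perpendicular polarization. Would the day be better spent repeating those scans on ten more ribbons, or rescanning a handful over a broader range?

Broaden the range to 1150–1750 cm⁻¹ so that you capture the helix-associated bands at 1266 and 1416 cm⁻¹. In recluse ribbon these can be clearly polarized even when the helical peak at 1658 cm⁻¹ is not. Ten more narrow scans could reproduce your zero perfectly without showing that the helices are random.

Keep the analyzer parallel to the laser polarization, and measure along and across each ribbon. Fit the paired spectra with common peak positions, widths and shapes, then turn the three bands' heights into P = (I∥ − I⊥)/(I∥ + I⊥). Try adding, removing and broadening adjacent peaks, and draw no conclusion from polarization that depends on those edits.

Should all three values lie near zero, you can state that you detect no helix alignment. Should the two added bands remain polarized, the cause could be cancellation between aligned helix types in amide I, or overlap with other aligned structures. Your spectra would not distinguish these, so in that case describe the helix orientation as unresolved.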